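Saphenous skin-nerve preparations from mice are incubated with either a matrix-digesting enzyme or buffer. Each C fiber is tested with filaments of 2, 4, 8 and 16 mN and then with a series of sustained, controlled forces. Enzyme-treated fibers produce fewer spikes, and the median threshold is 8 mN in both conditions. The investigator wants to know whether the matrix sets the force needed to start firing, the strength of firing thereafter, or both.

Measure the force at the first spike during a continuous, feedback-controlled ramp before deciding. The reason follows from how each reading arises.

For true threshold T, filaments return the smallest available force at or above T. Every T above 4 and up to 8 mN therefore reads as 8. Equal medians are compatible with nearly a doubling, even before hand application adds noise.

A ramp instead delivers F = rt, passing through every force. If the first spike arrives at latency L after conduction delay d, it began at L − d, so T ≈ r(L − d). Nothing is rounded to a filament.

Start with 0 to 100 mN over 10 seconds at the most sensitive spot, keeping the final rate and tip identical between conditions. Score silent fibers as exceeding the maximum, and retain separate steps for firing. Threshold is preserved only if the confidence interval for the enzyme-to-buffer ratio excludes a meaningful shift.

Experimental support for better sensitivity remains indirect. Applying both methods to each fiber would test it.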